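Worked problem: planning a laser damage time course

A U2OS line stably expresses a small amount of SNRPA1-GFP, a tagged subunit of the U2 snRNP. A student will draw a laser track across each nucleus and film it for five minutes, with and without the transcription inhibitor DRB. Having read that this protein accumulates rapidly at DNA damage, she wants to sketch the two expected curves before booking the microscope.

She should sketch a nearly flat untreated curve and a detectable rise with DRB. The intuitive answer, a strong stripe that weakens without nascent RNA, considers only binding sites. Below saturation, enrichment scales roughly as site abundance × affinity × free fraction. At low expression, most SNRPA1 is probably occupied in splicing and cannot relocate within minutes. Inhibition can release it, while overexpression supplies a surplus, so she should check the expression level behind the report she read.

To test this, compare vehicle, 50 μM DRB and 100 nM spliceostatin A, a splicing inhibitor, in separate one-hour pretreatments. Include transiently transfected cells two to four times brighter, and a GFP-only control. After background subtraction, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Recruitment means that R exceeds one by more than the noise in undamaged regions.

Stripes with both drugs and with higher expression suggest limited availability. This explanation remains an inference, which she can check by looking for faster photobleaching recovery in treated, undamaged nuclei. Such stripes do not establish that endogenous SNRPA1 normally accumulates.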